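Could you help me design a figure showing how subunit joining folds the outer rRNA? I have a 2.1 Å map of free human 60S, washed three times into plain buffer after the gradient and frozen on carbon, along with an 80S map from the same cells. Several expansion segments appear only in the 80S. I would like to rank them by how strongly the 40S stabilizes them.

Most people would start with a difference map, but yours could be showing damage from the washes. Free subunits stripped of sucrose can lose peripheral order despite carbon and an excellent core, whereas 80S ribosomes reportedly tolerate its removal.

First remake the 60S, concentrating to 2 µM in 12% sucrose and diluting tenfold to 1.2% for plunging. Compare both 60S maps at matched particle counts, filtered to 6 Å. Drop segments that recover fully without the 40S from your ranking. The dose is only provisional, so test a little more before trusting the remaining differences.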